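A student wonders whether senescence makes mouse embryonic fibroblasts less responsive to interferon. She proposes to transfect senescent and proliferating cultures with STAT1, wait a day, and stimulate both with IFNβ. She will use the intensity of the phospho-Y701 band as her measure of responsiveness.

Question 1. Would equal bands show that senescent cells respond normally?

No. Excess STAT1 can acquire Y701 phosphorylation without stimulation, even in cells missing the receptor subunit IFNAR1, and this can cover up a defect. Support for that is narrow, amounting to unquantified blots under one set of fibroblast conditions. For reasons still unresolved, STAT1-GFP tracks signaling correctly in U3A and Huh-7 replicon cells.

Question 2. What would justify using her construct?

It must give a weak resting band and an unmistakable increase after an hour of IFNβ in responsive, proliferating cells. She should run untransfected and control-plasmid cells alongside. If it fails, she can try less plasmid, but must retest because there is no assurance that this helps.

Question 3. Which experiment should she do first?

Her question doesn't require a construct. She should treat untransfected cultures of both kinds with or without IFNβ, blot total STAT1 to reveal differences in abundance, and judge responsiveness from the induction of endogenous phospho-Y701.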